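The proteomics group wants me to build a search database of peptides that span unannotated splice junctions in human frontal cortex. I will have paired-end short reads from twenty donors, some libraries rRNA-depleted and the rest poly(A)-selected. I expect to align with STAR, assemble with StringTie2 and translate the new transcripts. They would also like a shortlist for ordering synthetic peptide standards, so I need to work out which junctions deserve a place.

Ordinarily I would keep junctions with a canonical motif, a good overhang and support from several donors, but that would let me translate introns that were never spliced. STAR reports false introns between nearby similar repeats, probably because an unspliced read with a few mismatches scores better when split across two copies. Such junctions can look canonical, recur and even appear in the annotation.

My rRNA-depleted libraries will bring the most trouble. In cortex, suspect junctions take about 7% of their spliced alignments, five to eight times the poly(A) share. Tuning STAR will not help as much as screening the junctions, so the order of work is as follows.

First, and most important, I run EASTR on every sample's alignments. It tests the 100-base windows around the two splice sites for similarity, counts how often the similar sequence occurs in the genome, and drops alignments at suspect junctions. I save the flagged list, because it may include some real splicing.

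Second, I assemble from the filtered files. I expect about 5–20% fewer unannotated introns and, usually, slightly more reference transcripts. Junctions that pass still need my motif, overhang and read-support checks before I translate them.

Third, I give the proteomics group the flagged fraction for each library type, with distinct junctions recounted after filtering. That keeps them from mistaking false junctions for a richer source of isoforms.

Finally, if they particularly want a peptide from a flagged junction, I realign its reads end-to-end with splicing turned off. Reads that fit a repeat copy with only a few differences cannot establish the junction, and that peptide stays out. If the reads fit only when spliced and reach unique sequence on both sides, I keep it as a candidate, and I check genomic DNA for a deletion and look for it in direct RNA reads before we order its standard.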